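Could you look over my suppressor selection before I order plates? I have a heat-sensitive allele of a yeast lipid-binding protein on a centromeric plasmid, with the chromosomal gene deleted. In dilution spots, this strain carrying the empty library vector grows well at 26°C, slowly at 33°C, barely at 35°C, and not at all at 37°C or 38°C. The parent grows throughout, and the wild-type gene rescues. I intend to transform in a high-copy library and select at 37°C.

Go ahead at 37°C. That temperature misleads when a response to heat compensates for the defect, as is suspected for boi1 mutants that fail at 35°C but grow again at 37°C. Your spots already cover that range in the strain you will use, and growth falls steadily without returning. Selecting at 35°C would only add background.

Plate the library at 37°C alongside the usual empty-vector and wild-type controls, and grow a small aliquot at 26°C to count transformants. Recover plasmids from the colonies that appear, and retransform to confirm suppression.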